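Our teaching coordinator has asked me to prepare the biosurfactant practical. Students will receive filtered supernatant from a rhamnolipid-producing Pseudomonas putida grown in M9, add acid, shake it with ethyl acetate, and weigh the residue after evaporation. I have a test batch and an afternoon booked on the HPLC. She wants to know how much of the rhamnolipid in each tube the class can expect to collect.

My first worry is that students will think extra acid is harmless, since protonation drives the extraction. Yet pH 1 can produce a thick band between the phases, and stopping at 6 leaves one too. That band seems to hold product, often a third or more, which the balance will never see. The worksheet must say, "Adjust to pH 3.0, and add NaOH if you go below it."

That value isn't firmly established across systems, so I'll rehearse with three tubes each at pH 2, 3, 4 and 5. Each gets 20 mL of supernatant and 4 mL of solvent, half an hour at 250 rpm on the bench shaker, and a spin.

Checking just the water would flatter the result, because it can give up over 98% even in a poor extraction. I'll convert HPLC readings and actual volumes into masses for the input and both phases. Her answer is solvent mass of rhamnolipid over input mass at the best pH. Students who see a substantial band should keep it and flag their weight as probably low.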